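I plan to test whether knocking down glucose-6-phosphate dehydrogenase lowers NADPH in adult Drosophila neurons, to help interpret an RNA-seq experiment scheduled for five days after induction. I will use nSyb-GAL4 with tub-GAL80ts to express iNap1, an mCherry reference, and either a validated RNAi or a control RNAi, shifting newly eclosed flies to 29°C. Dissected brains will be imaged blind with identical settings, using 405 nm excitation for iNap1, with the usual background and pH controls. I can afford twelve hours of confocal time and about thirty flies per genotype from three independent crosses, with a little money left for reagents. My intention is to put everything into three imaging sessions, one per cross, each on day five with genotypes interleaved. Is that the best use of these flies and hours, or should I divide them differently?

The result I would struggle to interpret is no difference between genotypes. Malic enzyme and isocitrate dehydrogenase also make NADPH, so resting levels might really hold up after knockdown. But iNap1 fluorescence follows the fraction of sensor with NADPH bound, and it binds tightly. If these neurons keep it nearly saturated, a substantial fall could barely move the ratio. Conversely, if dissection and time in saline drain NADPH, both genotypes could sit near the bottom of its range. Three identical sessions would give me a precise null in all three cases, with different implications for the RNA-seq.

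A false difference seems less likely. Background and pH controls cover autofluorescence at 405 nm and acidification, mCherry corrects for expression, and the control RNAi keeps the demand on GAL4 comparable. Both groups spend the same time at 29°C, so fluorophore maturation should match too. None of that shows that the sensor can respond in these brains.

I could spread the flies over several days, in case the enzyme lingers or compensation sets in. But the RNA is being collected on day five, and that is the state I need to know. A time course would thin out that comparison while carrying the same doubt about the sensor into every time point. The three crosses should stay as well, since they are my independent replicates.

What would help is pushing NADPH down in brains I have already measured. Diamide is cheap and drains NADPH through glutathione reductase. A clear fall that survives pH correction would show that the sensor works and was above its floor. It would not exclude saturation at rest, but with a modest dose I would expect brains with a smaller pool or weaker supply to fall sooner. Equal baselines with a faster fall would then suggest reduced reserve, without proving equal resting concentrations. This costs minutes and no extra flies.

I am fairly sure the allocation is right, so I will keep three four-hour sessions on day five, with all the flies. The one change is to reserve about 45 minutes of each for following a few brains per genotype through diamide after their baseline images, doing this early in the first session so that an unresponsive sensor shows up before most of the hours are spent.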